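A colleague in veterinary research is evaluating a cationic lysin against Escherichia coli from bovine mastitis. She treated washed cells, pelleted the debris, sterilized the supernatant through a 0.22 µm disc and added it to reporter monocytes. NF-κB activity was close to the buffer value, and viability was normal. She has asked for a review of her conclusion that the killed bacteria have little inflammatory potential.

Sterilizing by filtration is the customary way to protect monocytes, but it may have discarded the very material she meant to assay. A positively charged lysin could bind endotoxin, wall fragments and DNA into clumps that stay on the disc. This explanation is tentative, and whether it applies to her E. coli needs checking.

She should find a dose and exposure that kill completely, then divide one preparation into whole lysate, briefly spun supernatant and filtered supernatant. From each, she should spread 100 µL on agar with the enzyme neutralized. Plates must stay clear at 37°C at least overnight, which corresponds to a detection limit near 10 CFU/mL.

All three fractions should then be resuspended and assayed at several dilutions, with buffer, enzyme-only and viability controls. After dividing signals by the buffer signal, she can estimate the share removed as (unfiltered fold − filtered fold) / (unfiltered fold − 1). This requires linear readings and an unfiltered response clearly above background. Wherever processing lowers activity, the less processed fraction should decide her conclusion.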